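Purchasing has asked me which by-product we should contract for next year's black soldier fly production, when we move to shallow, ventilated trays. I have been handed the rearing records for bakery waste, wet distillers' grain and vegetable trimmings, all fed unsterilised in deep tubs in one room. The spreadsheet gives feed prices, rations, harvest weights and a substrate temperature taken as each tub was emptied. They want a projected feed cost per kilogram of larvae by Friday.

My projection assumes that these yields will carry over to trays, so I need to know what produced them. Deep, wet feeds heat themselves on different schedules. Two tubs can be over 20 °C apart midway and agree at harvest, so that temperature column cannot rule out earlier overheating. I might reject a good feed that ran too hot, or buy one flattered by mild warmth.

For Friday, I'll give costs for deep tubs only, stating that earlier temperatures are unknown and that heat and nutrition could both explain the ranking.

Before we sign, I want a rerun in replicate tubs and trays. From setup, I'll record core and edge temperatures, pH and sample weights daily, note where the larvae gather, and count survivors at the end. Plotting these together will show whether growth slows during or after heating. Isolating heat would take each feed with and without cooling, at equal ration, moisture and density.

For the contract, though, I can use the tray yields directly. Any heating there is part of our production conditions.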